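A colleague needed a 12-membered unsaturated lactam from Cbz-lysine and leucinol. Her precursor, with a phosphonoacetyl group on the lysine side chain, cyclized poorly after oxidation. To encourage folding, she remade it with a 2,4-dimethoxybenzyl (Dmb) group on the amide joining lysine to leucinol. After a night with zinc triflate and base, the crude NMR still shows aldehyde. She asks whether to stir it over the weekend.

More time is unlikely to help. She should move Dmb to the lysine ε-nitrogen. The nitrogen she chose is attached to the aldehyde's α-carbon, where Dmb can stop closure entirely, probably because crowding outweighs any gain in folding. She should reductively aminate Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde and NaBH₃CN first, then phosphonoacetylate that nitrogen, couple plain leucinol, oxidize and cyclize. This keeps the help with folding while leaving the aldehyde accessible. Direct evidence on the two placements is thin, so she should close a small portion before committing the batch.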